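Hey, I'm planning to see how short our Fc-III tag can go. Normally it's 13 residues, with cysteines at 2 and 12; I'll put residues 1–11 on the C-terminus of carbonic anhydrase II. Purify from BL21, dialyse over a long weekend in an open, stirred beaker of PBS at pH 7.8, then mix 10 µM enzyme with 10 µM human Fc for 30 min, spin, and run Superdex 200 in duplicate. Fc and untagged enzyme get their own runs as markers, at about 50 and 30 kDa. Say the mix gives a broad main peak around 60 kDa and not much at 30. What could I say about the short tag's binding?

I'll start with what the truncation leaves. Residues 1–11 keep Cys2 but lose Cys12, so the disulfide that closes the binding hairpin cannot form. That should greatly weaken binding, and it leaves an exposed, unpaired thiol on every enzyme molecule.

That thiol then spends about three days in stirred, aerated buffer at pH 7.8, with no reductant or chelator. Those conditions favour oxidation, helped by trace metals, and the obvious partner is another tag. Most of the enzyme would have to dimerise to empty the 30 kDa position, but that is quite plausible here. The untagged marker wouldn't reveal it, because it lacks the tag cysteine.

Now I compare sizes. An enzyme dimer is about 60 kDa, and Superdex 200 would merge it with free 50 kDa Fc into one broad peak. A real complex should be about 80 kDa, or 110 kDa with both Fc sites occupied. Weak binding with rapid exchange could give an intermediate peak, but I would expect more trailing enzyme towards 30 kDa.

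So I couldn't claim that the short tag binds. The likeliest reading is disulfide-linked enzyme dimer running alongside unbound Fc. I'd run the dialysed tagged enzyme alone and compare reducing and non-reducing SDS-PAGE, expecting a 60 kDa band that drops to 30 on reduction. Then I'd retest binding with a Cys2-to-Ser or thiol-capped monomer, using full-length Fc-III as the positive control. For a shorter tag that still works, I'd try residues 2–12, keeping both cysteines.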